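Dear colleague,

Inducible genes let us supply a protein and ask which cofactors it needs to bind chromosomes. Yet degrading the cofactors CBP and p300 can raise production of the introduced protein. The surplus possibly conceals weaker binding, making the cofactors seem unnecessary.

Luciferase sensors of DNA damage can err the other way. A conventional dose of peroxide suppresses their light, possibly through oxidation, although the polymer they detect is present. In both cases, the treatment reaches into the means of measurement.

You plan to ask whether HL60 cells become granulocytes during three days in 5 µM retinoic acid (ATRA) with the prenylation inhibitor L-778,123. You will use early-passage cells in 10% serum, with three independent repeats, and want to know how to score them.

Your compound acts broadly on the cells that must produce your evidence, so a signal could change while the process behind it does not. Surface CD11b is your equivalent of the sensor's light. Continuous L-778,123 suppresses it, probably by hindering delivery to the membrane. It also impairs respiratory burst and nuclear lobulation, so all three would suggest a block in differentiating cells.

Those other assays are rescued by adjusting doses, but yours needs a different readout. Measure ITGAM, ITGB2 and JAML mRNAs on Day 3 against untreated, compound-only and ATRA-plus-vehicle cultures. Confirm induction in duplicates washed free of both agents at 24 hours, where surface markers and burst can develop. Do not wait for lobes, because those nuclei will remain round.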